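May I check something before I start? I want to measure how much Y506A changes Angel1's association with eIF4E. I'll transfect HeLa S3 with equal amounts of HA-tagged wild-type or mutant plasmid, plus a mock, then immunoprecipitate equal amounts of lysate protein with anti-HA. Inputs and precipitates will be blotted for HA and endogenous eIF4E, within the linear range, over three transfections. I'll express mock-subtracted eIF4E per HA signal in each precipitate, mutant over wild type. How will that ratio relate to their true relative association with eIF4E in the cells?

Let's start with what the bands report. The HA band measures recovered bait, and the eIF4E band measures partner that stayed on the beads through washing. Dividing one by the other corrects for differences in transfection and recovery, while the two antibodies' different sensitivities cancel when we take mutant over wild type.

What would we see if the mutant bound nothing? Some eIF4E could stick to the beads, and at about 25 kDa it also runs beside the antibody light chain. Both backgrounds should be similar in the mock, which gets the same antibody and beads, so subtraction brings us to about zero. Light chain would only defeat us if it swamped the wild-type band, which the mock lane would reveal and a conformation-specific secondary would fix.

Next, could overexpression distort the ratio? If bait exhausted the available eIF4E, the better-expressed construct would show less partner per HA. That needs both limiting eIF4E and appreciably unequal expression. A single substitution in a short binding motif will probably leave expression similar, and our HA inputs check this directly.

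Finally, complexes can dissociate after lysis, and a weakened one may lose more during washing. This could exaggerate a partial defect, so an undetectable band would not prove zero binding in cells. With brief, cold, matched washes, it is unlikely to turn normal association into a large apparent loss.

So we can expect the ratio to be a reasonable estimate of relative association at these expression levels: near one if Y506A changes little, and well below one if it disrupts binding. Go ahead as planned, reporting it as relative co-precipitation rather than a change in affinity, and giving an upper bound if the mutant is indistinguishable from mock.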